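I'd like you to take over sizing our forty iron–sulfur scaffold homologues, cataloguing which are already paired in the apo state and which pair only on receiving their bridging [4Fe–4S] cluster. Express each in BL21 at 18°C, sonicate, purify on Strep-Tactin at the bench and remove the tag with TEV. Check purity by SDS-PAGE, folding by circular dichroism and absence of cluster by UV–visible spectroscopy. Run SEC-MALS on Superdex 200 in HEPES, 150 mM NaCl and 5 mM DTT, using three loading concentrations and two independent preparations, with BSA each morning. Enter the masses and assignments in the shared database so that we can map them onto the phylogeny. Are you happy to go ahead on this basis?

The catalogue requires both a reliable mass and knowledge of what holds each pair together. The masses should be sound. MALS does not depend on elution position, so elongated monomers will not pass as dimers, and three loadings should expose a shifting equilibrium. Tag removal and circular dichroism deal reasonably with tag effects and gross misfolding.

The less certain part is what happens to the vacant cluster site. Each scaffold emerges in E. coli with exposed cysteines arranged to share a metal centre with a partner. During sonication and bench purification, any cluster it acquired is liable to decay, leaving those cysteines available through hours of handling and TEV cleavage. They could form intermolecular disulfides, although fresh 5 mM DTT should reverse most accessible ones. They could also capture zinc from the cell or buffers. One zinc ion can bind two cysteines from each subunit, replacing the cluster as a bridge, and such a site may well withstand DTT.

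That dimer would be folded, pure on a gel and free of cluster absorbance. It could persist across concentrations and preparations, and differences in zinc affinity could even produce a convincing phylogenetic pattern. Separately, a protein found to be monomeric has not been shown to pair on receiving a cluster, because the plan never supplies one.

I would go ahead with two changes. First, treat the proteins with EDTA under reducing conditions before sizing, and accept an apo dimer only if it stays folded and ICP-MS of its peak shows far less than one zinc or iron per pair. Second, enter monomers as having untested cluster dependence until anaerobic reconstitution and sizing demonstrate pairing. I am confident that the present checks cannot exclude metal bridging, though much less sure how many of the forty it would affect.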